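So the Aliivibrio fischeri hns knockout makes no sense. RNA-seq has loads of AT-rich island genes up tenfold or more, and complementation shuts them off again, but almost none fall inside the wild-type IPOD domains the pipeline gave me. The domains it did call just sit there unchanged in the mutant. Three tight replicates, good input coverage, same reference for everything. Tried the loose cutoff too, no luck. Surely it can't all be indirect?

It's probably direct, and I suspect your pipeline is looking at the wrong sign. In Vibrio cholerae, H-NS-bound regions can show negative IPOD signal, apparently because those complexes are poorly recovered at the interphase. If A. fischeri does the same, a caller seeking enrichment will miss them at any cutoff, and the unchanged domains probably belong to other proteins.

Plot wild-type log2(IPOD/input) across the derepressed islands, before polymerase subtraction and with negative values retained.

- Broad troughs would fit this explanation. Invert the track, call domains of at least about 1 kb, and keep those found across replicates. Test their overlap with your upregulated genes against AT-matched regions. Troughs that flatten in the mutant are H-NS-dependent, while those that persist suggest composition bias or another protein.
- Enrichment that disappears after polymerase subtraction points to overcorrection, so refit that step or use the uncorrected ratio.
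- Enrichment that survives but is patchy means the length requirement is excluding it, so shorten that or merge across small gaps.

Use uncorrected tracks for the mutant comparison too, and check polymerase ChIP if you have it, since new transcription could itself fill a trough.

If the islands are flat, or you want proof of binding, do ChIP-qPCR with a functional tagged H-NS at four or five island promoters and two core genes.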